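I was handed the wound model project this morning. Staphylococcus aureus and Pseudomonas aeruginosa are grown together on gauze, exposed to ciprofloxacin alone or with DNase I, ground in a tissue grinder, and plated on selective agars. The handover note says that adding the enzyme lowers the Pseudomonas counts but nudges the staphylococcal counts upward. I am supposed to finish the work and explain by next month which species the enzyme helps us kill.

The species going up is the one that grows in clusters. Grinding can leave those intact, whereas DNase may loosen them, giving more colonies per living cell. I therefore cannot read the rise as protection, or even as a lack of benefit.

I need vehicle and DNase-only gauzes alongside the existing arms, with spent fluid and washes counted. For each species, I will take the enzyme's log10 effect with ciprofloxacin, subtract its effect without, and attach a confidence interval. A negative answer suggests better killing, but only if declumping contributes similarly to both.

My priority is seeing the ground suspensions themselves. If cluster sizes differ, I will remove the drug, briefly digest half of each sample from all four arms, and replate. That procedure is unproven here, so I must show that counts level off, sizes converge, and dispersed control cells tolerate it.

If total Pseudomonas counts fall, that benefit is probably conservative. The staphylococcal question stays open, since growth or relief from competition could also explain a rise.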